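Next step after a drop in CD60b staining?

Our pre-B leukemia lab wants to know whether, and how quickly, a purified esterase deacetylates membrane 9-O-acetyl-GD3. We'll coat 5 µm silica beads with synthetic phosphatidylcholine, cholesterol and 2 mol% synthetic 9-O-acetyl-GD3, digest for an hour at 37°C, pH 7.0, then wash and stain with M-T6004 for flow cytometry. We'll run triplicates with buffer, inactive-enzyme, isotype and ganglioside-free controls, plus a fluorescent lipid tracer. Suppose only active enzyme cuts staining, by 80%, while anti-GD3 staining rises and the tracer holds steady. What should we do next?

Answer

Losing antibody signal could mean that the epitope was covered up or removed from the bead, so consider those possibilities first. Enzyme sitting on the membrane might block M-T6004, but the inactive protein should do much the same, and masking would hardly increase anti-GD3 binding. Stripping the bilayer would reduce your tracer. Selectively extracting the ganglioside, or cutting off its terminal sialic acid with a contaminating sialidase, would also fail to explain the appearance of GD3.

The acetyl group itself is somewhat labile and can hydrolyze or migrate along the sialic acid side chain. However, an hour at pH 7.0 is mild treatment, and your buffer control experiences the same chemistry. On cells, I would also wonder about related epitopes on glycoproteins, internalization or fresh synthesis. Your beads carry one defined synthetic ganglioside and have no metabolism, so the reciprocal staining changes have a straightforward explanation in enzymatic conversion of 9-O-acetyl-GD3 to GD3.

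What remains open is how quickly it happens. An 80% fall in fluorescence need not equal 80% conversion, because antibody binding depends on surface density and can saturate or drop steeply as multivalent attachment is lost. A single endpoint also cannot distinguish a reaction still running from one that leveled off after five minutes. Neither point undermines the qualitative result, but both bear on the rate you want.

I would be confident calling this deacetylation and would go straight to a time course in the same assay, sampling at about 0, 2, 5, 10, 20, 40 and 60 minutes with your present enzyme concentration and a couple of dilutions. Stop each aliquot identically with rapid cold washes so that digestion does not continue during staining. Alongside them, stain beads made with known proportions of acetylated and plain GD3, totaling 2 mol%, to translate fluorescence into fraction converted. The early slopes will then give you an apparent rate for the accessible substrate in this membrane.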